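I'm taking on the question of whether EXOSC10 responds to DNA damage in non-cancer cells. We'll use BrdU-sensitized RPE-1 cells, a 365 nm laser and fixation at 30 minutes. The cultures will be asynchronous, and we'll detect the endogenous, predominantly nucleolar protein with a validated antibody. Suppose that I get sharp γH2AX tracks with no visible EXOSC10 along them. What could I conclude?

I would be arguing from a blank at one location while most of the protein is massed at another. That is weak ground in any localization experiment. Intense structures make faint ones easy to miss, and probably retain molecules that would otherwise be available.

The γH2AX would prove that I had caused damage, but the nucleoli might still conceal a response. They do so in HeLa, so I should suspect it in RPE-1. I could say only "not detected", and claiming that these cells don't recruit EXOSC10 might invent a difference between cell types.

For a more meaningful answer, I need to release the protein before irradiating. I'll start from the HeLa condition, 40 nM actinomycin D for one hour, and titrate to the lowest dose that transfers signal from nucleoli to nucleoplasm. It must remain selective for RNA polymerase I, since polymerase II inhibition impairs recruitment and could hand me a second false negative. I'll check nucleoplasmic transcription with ethynyl uridine and background γH2AX with the drug alone, then irradiate pretreated and drug-free dishes side by side.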